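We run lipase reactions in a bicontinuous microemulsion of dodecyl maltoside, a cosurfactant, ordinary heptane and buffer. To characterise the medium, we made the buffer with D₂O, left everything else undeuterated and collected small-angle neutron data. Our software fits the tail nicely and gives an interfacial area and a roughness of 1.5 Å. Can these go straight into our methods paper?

Check them first. Bulky maltoside headgroups probably add high-q scattering, so even good fits can understate roughness t and overstate area S/V. Subtract an independently constrained background and plot q⁴exp(q²t²)I against q, looking for a plateau. Also calculate (d/2)(S/V)/[φ(1−φ)], using the peak-derived period d and the oil fraction φ of oil plus water. Values well above 6–7 suggest inflation. Given a plateau, publish both numbers as apparent, without claiming a sharp interface. Otherwise, report d, withhold t, and omit or flag the area.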